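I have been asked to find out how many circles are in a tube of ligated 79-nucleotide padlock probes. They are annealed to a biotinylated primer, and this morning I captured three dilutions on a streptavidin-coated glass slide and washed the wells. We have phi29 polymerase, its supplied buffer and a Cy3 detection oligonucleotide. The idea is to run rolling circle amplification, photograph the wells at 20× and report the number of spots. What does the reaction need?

I need each circle to give one spot. In ordinary buffer, products sprawl over this glass as faint shapes with several peaks, so I would miss some and count others twice. I will amplify in 15% PEG 4000, using 15 µl of 50% stock per 50 µl reaction, which should give about one bright, round spot per captured circle. Compaction oligonucleotides would leave me far fewer spots. Since that optimum rests on one slide type, I will also try 0, 10 and 20%, judging count, brightness and roundness.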